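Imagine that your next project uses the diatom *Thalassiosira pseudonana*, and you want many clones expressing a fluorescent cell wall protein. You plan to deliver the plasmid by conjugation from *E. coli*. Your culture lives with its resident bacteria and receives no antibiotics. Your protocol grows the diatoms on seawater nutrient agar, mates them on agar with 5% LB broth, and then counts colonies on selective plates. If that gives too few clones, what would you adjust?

Notice that these diatoms meet LB only at mating, and that they bring their own bacteria along. Both facts matter.

In another diatom, *Phaeodactylum tricornutum* CCMP 632, with its bacteria held down by antibiotics, four days of growth on agar with 5% LB more than doubles the harvest. It also more than doubles the colonies per cell after conjugation. If your species behaves likewise, those sensible-looking plain growth plates are costing you over half your clones.

But that gain is not established for your species or for an untreated culture, and broth can feed the resident bacteria until they overrun the plate. So your first job is a comparison.

Start three growth plates with 5% LB and three without, using equal amounts of the same culture. Grow them for four days at your usual temperature and lighting. Harvest each separately and count the diatoms. While you are at the microscope, look for bacteria, because a thicker lawn need not mean more algae.

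Next, bring all six suspensions to the same diatom density. This is what lets you distinguish getting more cells from getting more colonies out of each cell. Mate them all with one batch of donor, and use LB-containing mating plates throughout, so that only the earlier growth medium differs. Include a control without donor, which should give no colonies. Give everything the same recovery period, plate equal portions on your LB-free selective agar, and count.

Now you can choose. If LB brings bacterial overgrowth or fewer colonies, stay with plain agar, or clean up the culture and repeat the comparison. If the media perform alike, use whichever is convenient. And if LB gives more cells or more colonies without either problem, make it part of your growth plates.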